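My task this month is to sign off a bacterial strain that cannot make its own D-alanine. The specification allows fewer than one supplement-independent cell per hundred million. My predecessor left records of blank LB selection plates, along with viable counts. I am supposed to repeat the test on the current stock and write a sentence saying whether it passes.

Blank LB plates could also mean that thin-walled escapees arose and burst. I need to give them somewhere to live. I will plate the same washed cultures on LB and on brain-heart infusion agar cushioned with 100 g/L sucrose and 5 mM magnesium sulfate, taking viable counts on supplemented versions of each. I will wait for late colonies and confirm them on matching selective plates. The higher frequency decides the verdict. If none appear, my 95% upper limit is three divided by viable cells plated, so each medium needs over 300 million cells.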